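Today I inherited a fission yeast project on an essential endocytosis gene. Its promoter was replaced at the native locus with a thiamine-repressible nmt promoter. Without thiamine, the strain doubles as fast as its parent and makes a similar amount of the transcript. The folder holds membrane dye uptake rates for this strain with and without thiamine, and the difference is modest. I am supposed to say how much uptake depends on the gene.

A quick report would call the gene a minor contributor, when much of its contribution might have vanished as soon as the promoter was swapped. The untreated cells have lost native regulation and could already take up dye poorly. Normal growth and transcript cannot exclude that. Above all, I need uptake measured in wild type.

First, I will make an add-back by integrating the gene into the conditional strain with its own promoter and terminator, starting with about 1 kb of each flank.

Second, I will find a thiamine dose that lowers the transcript while largely sparing growth. Then I will assay parent, conditional strain and add-back together, with and without thiamine, in independent cultures.

Third, I will label parental uptake W, untreated conditional uptake U and repressed uptake R. I will report U/W for the baseline, R/U for repression, and their product, R/W, for the total. If thiamine alters the parent's uptake, I will first divide R by the parent's treated-to-untreated ratio.

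Fourth, I will read the baseline before anything else. If its confidence interval rules out a meaningful departure from 1, the existing comparison is adequate for uptake. If U is low and the add-back restores it, the gene matters even if thiamine does little, since the defect may be nearly maximal already. Failed rescue would send me looking for a secondary mutation, a construct effect or a faulty add-back.

Fifth, I will repeat the assay in an independent transformant. Heat or cell wall stress on untreated cells may also uncover hidden weakness. This strain is haploid, so I need no heterozygous deletion to account for a lost allele.

Even R/W may understate a true null. I do not know how often baseline defects occur or whether this strain has one. Until I have W, I can say only that thiamine changes this strain's uptake by R/U.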